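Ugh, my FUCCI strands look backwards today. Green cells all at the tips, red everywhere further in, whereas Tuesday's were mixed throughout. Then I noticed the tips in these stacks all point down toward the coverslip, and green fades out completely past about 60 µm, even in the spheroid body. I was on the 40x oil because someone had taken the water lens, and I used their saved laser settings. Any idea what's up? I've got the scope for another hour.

This is most likely a depth artifact. An oil lens focusing into watery gel develops spherical aberration that worsens with depth, and green usually suffers more from scattering than red. Your tips are nearest the coverslip, so they keep their green while deeper cells lose it. Green vanishing in the body at the same depth is the giveaway. The borrowed settings probably add to it, with too little green excitation or too much red gain.

Spend the first ten minutes on a strand running parallel to the coverslip, ideally within 30 µm of it. If it's mixed along its length like Tuesday's, you have your answer. You can also compare tips and followers at equal depth in the stacks you already have. View the channels separately, since green-only nuclei may have disappeared altogether, and double positives will look red.

Then get the water lens back if you can, and set its correction collar if it has one. Otherwise, use a silicone or glycerol lens, or a 20x air, which is plenty for scoring nuclei. Clean the oil off the dish first. Load Tuesday's settings from one of that day's files, checking laser lines, emission windows, pinhole and gain, and adjust exposure for the lens without saturating the shallow nuclei. Retake one of the backwards strands, then use the remaining time on horizontal ones.

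If you're stuck with oil, collect only shallow, horizontal strands, over a depth range where green in the body still looks steady. Ramping laser power with depth helps the picture, but won't restore resolution or make color ratios trustworthy. A far-red DNA stain, if you have one and can spare the dish, lets you count nuclei that neither channel picks up.

Leave today's deep stacks out of the phase counts. If tips are still greener at matched depth with the water lens, that's worth following up, starting with whether spheroid age or feeding differed from Tuesday.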